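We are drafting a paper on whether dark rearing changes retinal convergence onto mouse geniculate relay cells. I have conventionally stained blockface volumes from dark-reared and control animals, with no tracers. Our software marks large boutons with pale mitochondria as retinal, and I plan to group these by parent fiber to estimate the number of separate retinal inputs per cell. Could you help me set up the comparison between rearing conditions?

Settle the identity of those boutons before comparing groups. Interneuron dendrites bear terminals, termed F2 boutons, that can match your software's criteria in both volume and mitochondrial shade. Each interneuron branch accepted by mistake becomes an extra "retinal fiber," so a change in inhibition could pass for altered convergence.

1. Hide the rearing condition and collect all pale or ambiguous boutons, including small ones.
2. Look over each complete surface. Reassign any bouton that is both presynaptic and postsynaptic to F2.
3. Trace the rest. Exclude those arising from dendrites with presynaptic sites, accept those on axons with consistently pale mitochondria, and flag unclear ones as unresolved.
4. Count putative retinal fibers per cell with and without the unresolved cases, remembering that branches may join outside the volume.
5. Compare similar dendrite types, using animals as replicates, and see whether the conclusion survives either treatment of unresolved fibers.

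The size of this error is unknown, and not every lab sees the same overlap. Score confirmed interneuron terminals blind in both groups to learn how often yours look retinal.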